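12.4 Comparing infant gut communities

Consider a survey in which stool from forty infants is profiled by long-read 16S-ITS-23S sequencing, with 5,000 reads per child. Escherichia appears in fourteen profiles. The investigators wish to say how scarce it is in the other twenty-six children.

These data supply no ceiling. The familiar 3/N limit assumes even recovery, but this technique can miss a genus exceeding a tenth of one community while detecting it in others. Neither depth nor the fourteen positives validates a zero.

Reassay the same DNA with different primers, such as short-read 16S, including positives and blanks. For samples still negative, cite that assay's validated detection limit. Otherwise, write "not detected; abundance unknown." Because results differ across laboratories, check your own workflow with a mock community of relevant strains.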